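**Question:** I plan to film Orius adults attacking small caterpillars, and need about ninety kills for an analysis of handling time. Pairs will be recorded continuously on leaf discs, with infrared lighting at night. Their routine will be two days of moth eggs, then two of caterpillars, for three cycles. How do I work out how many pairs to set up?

**Best answer:** Your animals will enter each recording straight from a different diet, and nutritional state persists after the food has gone. Even diatoms show such carryover: growth with a little rich broth improves their later yield in DNA transfer, possibly through altered physiology.

Here the eggs leave your bugs well fed, so a kill rate from caterpillar-only bugs would leave you short of footage. Orius can mostly ignore poorer prey for two days, probably by drawing on reserves, and takes about a third as many even without an alternative.

If caterpillar-only pairs take nine per period, budget for three. Ninety kills then needs at least ten pairs, not four. Confirm that rough rate over several cycles before booking cameras.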